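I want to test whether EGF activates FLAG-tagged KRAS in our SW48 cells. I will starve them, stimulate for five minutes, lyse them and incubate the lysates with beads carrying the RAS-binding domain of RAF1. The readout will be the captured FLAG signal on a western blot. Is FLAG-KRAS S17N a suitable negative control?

Yes. S17N can mislead when brief stops in the membrane stand in for activity, since it stops more than active KRAS in EGF-stimulated SW48 cells. Tracking results are inconsistent across labs, so anyone using that readout should check it against wild-type and an active mutant. Your beads measure effector binding, which is poor for S17N, and membrane motion plays no part. Run wild-type and S17N with and without EGF, normalize captured FLAG to input FLAG, and keep S17N as your negative control.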